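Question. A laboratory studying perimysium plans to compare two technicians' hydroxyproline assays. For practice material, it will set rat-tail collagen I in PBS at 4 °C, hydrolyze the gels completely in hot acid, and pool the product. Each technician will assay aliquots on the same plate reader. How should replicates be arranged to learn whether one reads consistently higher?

Model answer. A self-assembled material is standing in for tissue, and assembly conditions determine its architecture. Cold-set collagen falls short of the long, thick bundles formed at 37 °C with 8 kDa polyethylene glycol at 100% fractional volume occupancy. Larger sizes of that polymer give smaller fibers, possibly through viscosity, and uncrowded gels are finest. These gels may well be poor likenesses of perimysium.

That matters only if architecture can reach the measurement. Complete hydrolysis reduces every fiber to amino acids, and both technicians sample the same pool, so fiber size cannot create or hide a difference between them.

Make the gels as planned. Have both technicians assay coded triplicates on each of perhaps six days, preparing their own standards and alternating who goes first. Average each triplicate, and report the mean paired difference across days with its confidence interval.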